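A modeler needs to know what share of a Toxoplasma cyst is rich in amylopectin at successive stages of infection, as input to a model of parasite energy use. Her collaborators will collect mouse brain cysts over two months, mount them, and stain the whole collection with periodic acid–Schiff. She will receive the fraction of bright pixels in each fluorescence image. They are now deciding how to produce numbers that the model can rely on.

Work backward from the number she receives. As a simple approximation, a pixel has intensity I = B + kA, where B is background, A is local amylopectin, and k is the signal obtained per unit of amylopectin. The pixel counts as bright when I exceeds a threshold T, which requires A > (T − B)/k.

Anything that lowers k therefore raises the amount needed to qualify. Stages can keep their order while their bright fractions shrink, and the model then inherits reserves that look too small.

Fixing and storing cysts in methanol at −20 °C effectively lowers k. Alcohol seems prudent because it retains soluble glycogen, but amylopectin is already insoluble. The dimming is known only qualitatively and has no established mechanism, so there is no correction factor. It must be avoided at the bench.

1. Keep k high by fixing in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes and storing in PBS at 4 °C. Do this at every harvest.
2. Check that k holds for two months by comparing short and long storage of a divided sample.
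3. Keep staining uniform. Give three tap-water washes, exactly 5 minutes in 0.5% periodic acid, exactly 10 minutes in darkness in Schiff reagent diluted 1:10 with tap water, and ten more washes.
4. Define each boundary with fluorescein-conjugated Dolichos lectin. Record central optical sections of about 30 random cysts per stage in the red channel, using one nonsaturating exposure.
5. Start with 8-bit cutoffs of 10, 25 and 50, adjust them to the histograms, and then leave them unchanged. The bright fraction is the pixel count above the top cutoff divided by all pixels in the cyst.
6. Verify that the signal represents glucan. Before staining, digest a spare slide overnight at room temperature with 10–25 units of amyloglucosidase in pH 4.6 citrate buffer. It should lose most of its signal relative to buffer alone.

The resulting fractions should enter the model as relative measures.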